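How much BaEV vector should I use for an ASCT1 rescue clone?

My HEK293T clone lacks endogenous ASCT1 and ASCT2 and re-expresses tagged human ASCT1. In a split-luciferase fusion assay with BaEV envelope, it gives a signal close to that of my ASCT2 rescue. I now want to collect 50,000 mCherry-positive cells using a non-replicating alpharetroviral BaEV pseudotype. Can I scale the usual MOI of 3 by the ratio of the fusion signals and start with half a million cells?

Scaling by fusion would overestimate your yield several hundredfold or more. Human ASCT1 is good at BaEV-driven cell fusion but very poor at admitting the vector, so expect an effective titre around a thousandth of the label value, or lower. That estimate comes from few clones, and you should check yours.

If mCherry is just a marker, deliver it with VSV-G. To stay with BaEV, run MOIs of 1, 3 and 10 on the rescue, the parental line and the unrescued knockout. Acquire enough events for roughly 100 positives. Any spinoculation must include the controls, because it raises background too, and it only improves entry severalfold.

Take f as the positive fraction minus background. Then r = −ln(1 − f)/MOI gives the relative efficiency, and 1 − exp(−r × MOI) predicts positivity between your tested doses. The number to sort is 50,000/(f × recovery), which would be 50 million at 0.2% positivity and 50% recovery. If that is impractical, sort a few and expand them, then recheck ASCT1 expression, since rare positives can be atypical.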